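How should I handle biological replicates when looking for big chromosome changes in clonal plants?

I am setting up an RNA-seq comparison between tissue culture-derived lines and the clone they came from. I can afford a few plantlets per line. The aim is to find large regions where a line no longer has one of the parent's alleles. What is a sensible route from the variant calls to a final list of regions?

Most people would start by intersecting the replicates and treating everything else as noise. For large events, that can discard the line's main change. Plantlets from one line can carry different losses, so a single sample with the alleles intact wipes out the call, even if around 90% of the line has the loss.

This has been demonstrated for one chromosome in one triploid banana line. Some other banana lines give concordant replicates, but you cannot tell beforehand which kind you have, and you should not presume that another crop or ploidy is safe.

Here is the route I would take.

1. Sequence four parent samples and two to four samples per line.
2. Restrict the analysis to positions where every parent sample is heterozygous. Ask for depth over 10 and at least six reads behind each allele you call.
3. **Make a separate comparison with the parent group for each plantlet.** Plot the positions that go homozygous along each chromosome.
4. Hold on to clusters running through neighboring genes, even when just one plantlet has them. Throw out isolated shallow calls whose neighbors have the parent's ratios.
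5. Treat each parent sample as a test sample against the other parents. Your candidates should stand out from whatever that produces.
6. Move to genomic DNA, since an allele can vanish from RNA by being switched off. To learn how common each loss is, genotype roots from about 50 plantlets.
7. Look for chimerism, which roots alone can conceal. Take three plants and test three leaves, a stem, a rhizome and three roots from each, with matched parent controls. This follow-up sampling is advice, and hasn't been tested against alternatives.

If your plantlets all agree, report their shared losses without claiming uniformity, since a few samples can miss other types and chimeras can match each other. Build the final list from every DNA-confirmed region, and give its prevalence beside it.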